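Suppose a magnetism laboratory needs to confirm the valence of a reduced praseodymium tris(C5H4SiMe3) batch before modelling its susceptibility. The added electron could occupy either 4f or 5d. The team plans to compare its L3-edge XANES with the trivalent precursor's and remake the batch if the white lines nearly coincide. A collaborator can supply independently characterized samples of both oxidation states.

Why might the team remake a sound batch?

Only a 4f electron gives the 7–8 eV drop. A 5d electron perturbs the core much less, leaving a divalent white line close to the trivalent one.

What could distinguish the states in that event?

In the corresponding Gd–Er and Lu complexes, reduction removes a second-derivative minimum 2–3 eV below the white line, perhaps by moving a 2p→5d transition underneath it. Praseodymium lies outside that group, so the collaborator's pair must first show the same contrast. The team can then compare batch, precursor and a 1:1 mixture, holding foil, grid and smoothing constant and measuring cold (8–100 K), in vacuum and unfocused.

When should the modelling go ahead?

Losing the minimum leaves room for some Pr(III), so UV-vis should broadly match before and after XANES, and subsequent air exposure should raise the white line to the trivalent position. The team should keep the batch during validation and model it as chiefly Pr(II) if the validated test and both controls agree.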